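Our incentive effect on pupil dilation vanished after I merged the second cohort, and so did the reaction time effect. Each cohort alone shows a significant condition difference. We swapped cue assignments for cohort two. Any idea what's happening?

Most likely the condition labels are reversed for cohort two. If your script codes condition by cue identity, the swap makes that cohort's incentive trials count as neutral, and two real effects cancel. Each cohort would still be significant alone, because a two-sided test ignores direction.

Plot incentive minus neutral for each participant, coloured by cohort, using reaction times from the merged file. Then work through these possibilities in order:

1. If the cohorts have opposite signs, check the labels against what people could actually win. Use the raw payoff or feedback logs for a few participants per cohort. If money was paid on trials labelled neutral, recode condition from cue and cohort together. Make sure the swap wasn't corrected twice, once in the task and again in the analysis.

2. If the signs are opposite but the labels match the payoffs, check what cohort two was told. Instructions or practice trials may have kept the old mapping, so people tried harder for the wrong cue. A reversed effect that fades over the session would support this. That cohort would then need separate reporting or replacing.

3. If labels and instructions are both right, the cue itself may drive the difference. One cue could be darker or more alerting, which would give opposite effects after the swap. Fit incentive and cue identity together, and match the cues for luminance and salience next time. In this case, the pooled null could be the right answer about incentive.

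4. If the original cohort files show the same sign, suspect the merge. Look for reused participant numbers, misaligned columns and different units, such as seconds versus milliseconds. Each cohort's rows in the merged file should reproduce its original result exactly.

Only change labels on the evidence of the logs or task code, never because doing so restores the effect. Once it's resolved, keep cue identity and incentive in separate columns, and include cohort and its interaction with incentive in the model.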